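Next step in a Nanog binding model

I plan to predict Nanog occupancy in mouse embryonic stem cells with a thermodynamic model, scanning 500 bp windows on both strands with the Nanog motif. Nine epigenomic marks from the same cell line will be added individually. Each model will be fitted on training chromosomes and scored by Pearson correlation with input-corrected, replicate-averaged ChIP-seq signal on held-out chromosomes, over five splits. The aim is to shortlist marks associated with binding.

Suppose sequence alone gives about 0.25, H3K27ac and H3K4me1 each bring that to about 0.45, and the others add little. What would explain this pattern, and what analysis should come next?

We start with a short, degenerate motif that occurs far more often than Nanog binds. H3K4me1 and H3K27ac tell us which windows lie in enhancers, where DNA is exposed and partners such as Oct4 and Sox2 gather. That could readily take us from about 6% to 20% of variance explained.

What else do the steps behind our data do? Formaldehyde fixes Nanog to neighbouring proteins as well as DNA, so we capture tethered binding that needs no motif. Sonication releases open chromatin preferentially, and antibodies and beads carry some of it along nonspecifically. Nanog and histone tracks could therefore share a background. To explain our gain, though, that background would have to rival specific Nanog enrichment. Input correction removes much of the shearing bias, and good Nanog peaks stand well above what remains, so it probably contributes only a little.

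Could our scoring have picked the winners? Pearson correlation is sensitive to extreme windows, but a handful would be unlikely to produce a gain of 0.2 across different held-out chromosomes, for two biologically related marks. Those marks also extend over roughly a kilobase or more, so modest changes to our 500 bp window should shift the scores without changing the shortlist.

We should therefore shortlist both marks and read the pattern as Nanog preferring enhancer chromatin. Next, we fit them together on the same splits to see whether they carry the same information, and compare against marks alone to see what the motif contributes. Then we add ATAC-seq or DNase accessibility and ask whether either mark still helps, followed by Oct4 and Sox2 motifs with cooperativity terms. We should expect considerable overlap between the marks and accessibility. The association would still stand, although it cannot tell us whether the marks precede Nanog binding or follow it.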